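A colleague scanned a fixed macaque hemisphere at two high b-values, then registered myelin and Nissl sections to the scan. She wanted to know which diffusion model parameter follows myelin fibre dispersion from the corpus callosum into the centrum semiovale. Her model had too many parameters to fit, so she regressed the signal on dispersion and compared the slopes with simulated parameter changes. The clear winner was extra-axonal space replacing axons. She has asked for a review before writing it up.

The attribution should wait until the stain metrics have been regressed together. Dispersed white matter tends to have less myelin, so her slope probably includes a density effect. More dispersion and less intra-axonal space reduce anisotropy similarly. They differ mainly in the spherical mean, which dispersion leaves unchanged. Even a small shift inherited from density can therefore make extra-axonal replacement win with near certainty.

I recommend the following reanalysis.

1. Compute stained area fraction and structure tensor dispersion for both stains, and inspect their correlations.
2. Reduce each shell to its rotationally invariant l=0 (mean) and l=2 (anisotropy) measures.
3. Fit Y = Xβ with an intercept and all four centred metrics in X. This is the essential correction. The intercept supplies the baseline signal.
4. Calculate Δy = βδ, where δ is the metric's 0.1th to 99.9th percentile range. Bootstrap voxels for its covariance C.
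5. Draw about 20,000 parameter sets from fixed-tissue priors. Perturb each parameter, moving fractions in opposing pairs, and learn the signal derivative's mean μ and covariance Σ as functions of baseline.
6. Score candidates with Δy ~ N(aμ, a²Σ + C), integrating over change size a in both directions, and normalise.

She should then compare the result with each metric's separate regression. A changed winner signals shared variance. She should also plot measured against predicted patterns and compute their chi-squared distance, because the best of several poor candidates can still score nearly 100%. Pure dispersion should leave every shell's mean effectively flat, and a pattern that matches nothing should be called unexplained.

Nissl dispersion belongs in the regression but cannot stand in for myelin dispersion. The approach tests one change at a time and cannot adjust for unmyelinated axons. Its validation is limited, so her own pattern plots deserve close attention.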